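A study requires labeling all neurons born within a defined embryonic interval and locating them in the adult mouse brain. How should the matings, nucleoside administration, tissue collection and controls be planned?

Use repeated injections, since each pulse labels for only an hour or two, but schedule for pup survival first, then coverage. Four-hourly EdU can cost nearly every pup through stillbirth or abandonment at E11.5 to E12.5, though most survive it a day earlier.

Pair proven males with robust females such as ICR overnight, call noon on plug day E0.5, and confirm pregnancy by weight gain. Split intervals longer than a day between cohorts, with at least three litters each.

Give EdU at 15 mg/kg intraperitoneally, four times six hours apart. BrdU at 50 mg/kg is generally less toxic, but tolerance of repeated doses needs checking too. Pilot each window and strain through nursing, giving fewer, more widely spaced injections if losses are heavy.

Perfuse at eight weeks with 4% paraformaldehyde, cut serial 40 µm sections, and stain for the label and NeuN (click reaction for EdU, 2 M HCl for 30 minutes at 37°C before BrdU antibody). Map strongly labeled neurons to an atlas, since weak labeling suggests later divisions.

Include saline litters for background and toxicity, plus embryos collected shortly after the last dose to check coverage, which may be incomplete.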